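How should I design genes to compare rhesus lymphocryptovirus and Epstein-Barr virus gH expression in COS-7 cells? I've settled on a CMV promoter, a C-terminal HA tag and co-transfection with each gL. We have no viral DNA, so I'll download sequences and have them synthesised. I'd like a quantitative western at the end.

Best answer: Take most care over the download, since it's your only link to the natural gene. Everything afterwards is a copy, and comparing copies can't uncover a fault in the original.

The obvious choice, RefSeq, would mislead you here. Its rhesus gH contains a probable assembly error near residue 614 that removes a cysteine while keeping the frame open. Despite high identity and matched constructs, you'd get a much fainter band and an apparent species difference.

Take rhesus gH from the long-read resequenced genome instead. For each virus, align two independently determined sequences with several homologues, remembering that RefSeq and its parent submission count as one. Inspect every discrepancy, and keep the version supported by independent reads and conservation. Only then codon-optimise. For the western, load equal total protein with serial dilutions and normalise unsaturated bands to total protein.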